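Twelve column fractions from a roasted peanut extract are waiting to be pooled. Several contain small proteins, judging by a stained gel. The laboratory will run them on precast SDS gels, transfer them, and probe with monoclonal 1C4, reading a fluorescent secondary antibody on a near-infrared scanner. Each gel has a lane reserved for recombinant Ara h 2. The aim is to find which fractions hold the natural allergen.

Work backward from the image. Fluorescence marks the secondary antibody, which marks bound 1C4. A band thus requires both that Ara h 2 is on the membrane and that 1C4 recognizes it in that state.

Recognition is the weak link. With its disulfides intact, the roasted peanut protein can escape 1C4 entirely, although the recombinant is recognized. A scanner cannot report antibody that never bound, so every fraction could look empty beside a convincing standard. Reduction restores detection, for reasons that remain unknown.

It follows that the screening aliquots must be reduced, however well the antibody performs in ELISA. Combine 15 µL of each with 5 µL of 4× SDS buffer containing 300 mM DTT, which gives 300 × 5/20 = 75 mM. Heat for 10 minutes at 95 °C and run about 2 µg per lane. Pool the fractions whose aliquots show the isoform pair around 16–18 kDa.

The supporting evidence is only qualitative. Check it on your scanner by running one promising fraction with and without DTT, in well separated lanes.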